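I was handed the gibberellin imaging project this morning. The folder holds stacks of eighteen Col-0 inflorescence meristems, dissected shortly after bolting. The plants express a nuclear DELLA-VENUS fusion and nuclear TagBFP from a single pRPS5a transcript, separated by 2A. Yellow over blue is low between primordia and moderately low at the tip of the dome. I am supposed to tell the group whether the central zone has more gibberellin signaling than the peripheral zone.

What would these images look like if gibberellin degraded nothing? They would not be entirely flat, because pRPS5a-driven VENUS-2A-TagBFP dips at the center with no degron at all. The reason isn't established, and I can't borrow a value for its size. Reading our dip directly could overstate stem-cell signaling, so my priority is a baseline from our own growth conditions.

I need nondegradable plants matching our promoter, fluorophores, linker and nuclear targeting. An insensitive DELLA would be closest, but it could be silenced in the meristem. I'll make a degron-free version alongside it and check expression in the generation that goes under the microscope.

I'll image fresh sensor plants with the controls, using identical settings, and take R = VENUS/TagBFP per L1 nucleus. I'll register the domes by primordium position and center, with a CLV3 marker if possible.

Each control gets divided by its own peripheral median. Averaging those maps, with bins small enough to resolve the stem-cell domain, gives me B(x), which belongs next to the sensor panel. For display I'll use R′ = R/B(x) and plot 3 − R′, after checking that 3 exceeds every ratio. I must label that correction as unvalidated, since it assumes an equal multiplicative bias in the two lines.

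The actual answer will come from uncorrected R. I'll compute center/periphery per plant, divide the sensor mean by the control mean, and bootstrap plants from both lines. Only an interval convincingly under one earns the claim.

I'll also apply gibberellin, which should lower the sensor ratio without moving the control. A FRET sensor would supply independent evidence, although it reports concentration and our readout also depends on receptors. There may well be real signal on top of the artifact.

For now, I can tell the group that the central ratio is lower and that its meaning is unresolved.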